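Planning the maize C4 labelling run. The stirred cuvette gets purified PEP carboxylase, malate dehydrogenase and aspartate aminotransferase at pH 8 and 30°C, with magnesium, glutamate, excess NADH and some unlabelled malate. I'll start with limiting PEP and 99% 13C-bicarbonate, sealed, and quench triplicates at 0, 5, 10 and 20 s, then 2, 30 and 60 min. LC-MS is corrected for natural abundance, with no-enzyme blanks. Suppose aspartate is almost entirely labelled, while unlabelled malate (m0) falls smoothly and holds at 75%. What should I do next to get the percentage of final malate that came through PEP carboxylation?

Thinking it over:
The simple calculation is 100 minus 75, provided every malate made through carboxylation carries a label and none acquires one another way. PEP carboxylase puts bicarbonate carbon into C4 of oxaloacetate, and malate dehydrogenase retains it. Unlabelled bicarbonate dissolved in a pH 8 buffer could dilute my tracer and make some new malate look old. But aspartate comes from the same oxaloacetate pool, and it is almost entirely labelled, so that dilution must be small. Natural abundance is already corrected.

What about exchange? Malate dehydrogenase and the aminotransferase are both reversible, so over an hour label could move between aspartate and the starting malate without net synthesis. That traffic would also carry unlabelled carbon from malate into aspartate, drawing their enrichments together. With three quarters of malate unlabelled, appreciable exchange would be conspicuous in aspartate, and it isn't there. This fits the chemistry, since excess NADH strongly disfavors malate oxidation.

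The plateau needn't signal a hidden pool or a failed reaction either. This is one stirred solution with limiting PEP, so labelling should stop when PEP runs out, leaving new malate mixed with what I added. There is no malic enzyme to consume it, as there would be in a maize leaf. A smooth decline followed by a stable value is just what I'd expect.

Finally, some oxaloacetate goes to aspartate, and a little may decarboxylate. Both reduce the yield of malate from PEP, which would matter if I wanted total carboxylation flux. My denominator is final malate, however, and its isotopologue fractions already describe that pool without absolute concentrations or a branching ratio.

So all that remains is arithmetic. I'll divide the labelled malate fraction, 0.25, by the precursor enrichment reported by aspartate. At 0.99 that gives 25.3%, and even 0.95 would give only 26.3%. I have very little doubt about this reading and need no further experiment: about 25% of the final malate came through PEP carboxylation.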